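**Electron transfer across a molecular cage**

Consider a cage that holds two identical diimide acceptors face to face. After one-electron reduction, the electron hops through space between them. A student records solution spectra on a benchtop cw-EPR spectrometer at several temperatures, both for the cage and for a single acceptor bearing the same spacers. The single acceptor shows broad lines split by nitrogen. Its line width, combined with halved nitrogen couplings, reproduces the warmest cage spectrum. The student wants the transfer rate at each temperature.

Such agreement can be accidental. Hopping averages unresolved proton couplings and narrows the lines, while its finite rate broadens them. The match therefore demonstrates neither fast exchange nor negligible protons, and nitrogen-only exchange fits can fail. First determine the hidden couplings by frozen-solution ¹H ENDOR. Next, exchange the largest isotropic couplings together with nitrogen. Refit the single acceptor's residual width at each temperature using that model with negligible exchange, so that protons are counted once. Finally, fix the widths and fit the rate. Because supporting evidence is sparse, repeat without protons to measure the bias.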